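A flat trace could persuade a hurried reader that yeast lays down no new histones at a repaired DNA break. The acetyl tag that identifies these packaging proteins fails to rise even as they arrive, probably because enzymes promptly erase it. Inhibiting those enzymes reveals a brief peak. An unchanging level can conceal a busy process.

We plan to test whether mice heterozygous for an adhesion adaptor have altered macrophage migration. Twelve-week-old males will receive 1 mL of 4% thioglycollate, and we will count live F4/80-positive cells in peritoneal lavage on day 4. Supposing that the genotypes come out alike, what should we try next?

This design asks an accumulated total to report on arrival. Wherever things are also being removed, the total records only the balance.

- Histone deposition corresponds to cells entering the cavity.
- Erasure corresponds to cells leaving it.
- The flat trace corresponds to equal counts.

In yeast, fast removal probably masks arrival. Here, slow removal could compensate for slow arrival, and we would dismiss a gene that matters. The remedy differs too, since we provoke removal instead of blocking it.

Normal late counts can coexist with defective migration, although cancellation remains an unproven explanation. So give a new cohort either 1.25 µg of lipopolysaccharide (LPS) or PBS intraperitoneally on day 4, and lavage four hours later. Check that LPS clearly lowers wild-type counts, then test the genotype-by-treatment interaction on log counts. Whatever that shows, place LPS-unexposed macrophages above 5 µm transwell pores for 18 hours, with and without 10 ng/mL of the attractant MCP-1 below. Call migration normal only if both assays fall within preset equivalence margins.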